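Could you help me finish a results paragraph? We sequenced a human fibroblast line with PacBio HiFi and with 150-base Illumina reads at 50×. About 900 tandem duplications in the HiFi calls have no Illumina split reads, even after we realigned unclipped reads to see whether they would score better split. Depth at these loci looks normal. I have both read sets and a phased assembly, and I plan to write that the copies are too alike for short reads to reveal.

Hold that sentence. In human Illumina data, expect roughly three quarters of such duplications to have distinguishable junctions, typically crossed by very few correctly sequenced reads. Normal depth hides this because it includes noisy reads and reads from other copies.

1. For variants at least 4 kb apart, assemble the carrier haplotype's HiFi reads with 2 kb flanks. Require one structural variant of the expected size, three or more closely matching spanning reads, and no residual variants. Consensus errors would distort both measurements below.
2. Align every breakpoint-crossing 150-base window to the local reference, with and without only the duplication added. Expected support (ES) is the fraction scoring better with it.
3. Map your Illumina reads to the assembled alleles and count breakpoint crossings without mismatches or indels. Use supported duplications as the baseline.
4. Cross-tabulate. ES below 0.3 indicates an uninformative junction. ES of at least 0.5 with under five perfect reads suggests poor sequencing. Both problems can coexist. If both measures are high, inspect alignment and caller thresholds.
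5. Simulate matching reads from your assembly. Poorly sequenced, high-ES junctions should gain support.

Then write your paragraph around the fraction in each class.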